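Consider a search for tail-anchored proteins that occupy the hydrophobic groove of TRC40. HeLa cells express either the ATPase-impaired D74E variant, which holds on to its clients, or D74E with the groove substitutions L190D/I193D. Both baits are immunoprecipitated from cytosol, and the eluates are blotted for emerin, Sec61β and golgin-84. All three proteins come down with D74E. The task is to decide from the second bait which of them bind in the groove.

Read the transmembrane segments first, because the aspartates can change the groove's selectivity without abolishing binding. Expect emerin and Sec61β to drop, even though Sec61β has backup targeting routes. Expect golgin-84, which has a central transmembrane histidine, to stay or increase, possibly because the negative patch accommodates it. Before calling any retained protein groove-independent, test D74E/L190K/I193K, dividing client signal by bait signal. Loss with lysines suggests charge-sensitive groove binding, whereas retention with both mutants suggests another mode. The histidine's role remains a hypothesis, so mutate it to check.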